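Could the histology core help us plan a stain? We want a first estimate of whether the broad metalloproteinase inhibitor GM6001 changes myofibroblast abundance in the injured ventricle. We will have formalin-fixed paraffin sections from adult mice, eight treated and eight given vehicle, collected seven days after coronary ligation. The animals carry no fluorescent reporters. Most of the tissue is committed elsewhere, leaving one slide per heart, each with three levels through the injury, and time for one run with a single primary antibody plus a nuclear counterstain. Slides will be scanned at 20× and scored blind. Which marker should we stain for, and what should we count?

Start with what will be on the slide. Seven days after ligation, dead muscle is being replaced by granulation tissue full of activated fibroblasts, macrophages and new vessels. With no reporter and one antibody, we need the feature that best defines a myofibroblast, which is its contractile apparatus. That points toward alpha smooth muscle actin, which should be abundant at this stage and stains reliably in paraffin.

The obvious worry is that vascular smooth muscle and some pericytes also contain it. However, arterioles form compact rings or cuffs that a blinded scorer can recognize at 20× and exclude. A few tiny or tangentially cut vessels will slip through, but they should contribute little beside the sheets of myofibroblasts expected at day seven.

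Would another marker do better? Vimentin includes endothelium and leukocytes, and PDGF receptor alpha includes resting fibroblasts. Periostin reflects activation, but it is secreted, and a metalloproteinase inhibitor could alter its persistence in the matrix without changing the cells. An intracellular marker avoids that ambiguity, and GM6001 has no obvious way to interfere with its detection.

Next, consider what to count. The drug might change infarct size, so a total per section could mislead, whereas dividing by injured area largely deals with that. Assigning crowded nuclei to thin, overlapping cell processes is unreliable, which makes stained area the steadier measurement, although it reflects cell size as well as number. The three levels improve sampling within each heart, but you still have eight observations per group.

I would therefore stain for alpha smooth muscle actin with a rabbit monoclonal, DAB and hematoxylin. Score the percentage of infarct and border area that is positive after excluding vessel walls, and pool the levels into one value per mouse. Fix the region boundaries, vessel rule and threshold before unblinding, and use the arterioles on each slide as your internal check that staining worked. I am confident this will give a sound first estimate of myofibroblast abundance, though a modest drug effect could be lost in the variation between infarcts.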